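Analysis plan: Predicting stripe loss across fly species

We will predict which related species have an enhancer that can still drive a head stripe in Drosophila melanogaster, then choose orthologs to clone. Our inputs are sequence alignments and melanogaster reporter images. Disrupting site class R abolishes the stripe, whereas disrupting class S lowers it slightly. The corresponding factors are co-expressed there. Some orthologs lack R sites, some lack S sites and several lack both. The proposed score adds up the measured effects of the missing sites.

Scoring will wait until we have tested a melanogaster reporter lacking both classes. An additive score ranks orthologs missing R and S as the least active. However, if R sites serve to block repression through S sites, those orthologs could keep their stripe. The single mutants cannot reveal this, because a blocked repressor's sites can look neutral or weakly activating.

We will stain the wild type, both singles and the double together, and normalize the head stripe to a co-stained reference. We will then estimate the effect of losing S twice, as S mutant minus wild type and as double minus R mutant.

If only the second estimate is clearly positive, the score will penalize loss of R chiefly where S is retained, using the double's measured level for orthologs lacking both. Without rescue, loss of R will predict stripe loss regardless of S, although untested repressors could still matter.

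How often enhancers work this way is unknown. We will therefore check the predictions by cloning orthologs from each combination of sites.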